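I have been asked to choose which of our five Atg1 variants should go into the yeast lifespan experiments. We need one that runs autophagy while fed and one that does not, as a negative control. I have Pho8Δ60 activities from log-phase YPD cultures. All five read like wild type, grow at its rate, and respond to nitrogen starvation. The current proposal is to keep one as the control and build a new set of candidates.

I cannot label any of these inactive yet, and an active "negative control" would undermine the whole lifespan comparison. Growth keeps diluting activated Pho8Δ60, so a 90-minute doubling time leaves only about two hours of flux to detect above background. Equal growth rates shrink the gap between strains all the same, and starved controls barely divide.

Before choosing, I will grow triplicates of each variant and wild type in log phase overnight, preferably in synthetic medium. At OD600 0.3, I will sample, split, and give one portion 200 mM hydroxyurea to stop division. I will measure activity per unit protein at four and eight hours.

A variant that climbs while treated wild type stays level becomes a candidate, provided Sch9 Thr737 remains phosphorylated, showing active TORC1, and the signal needs Atg17 but not Atg19. One that stays flat after arrest is a defensible control. If wild type climbs too, drug stress prevents either assignment.

This approach rests on one Atg13 allele, so I will also look for autophagic bodies by electron microscopy in an untreated pep4Δ version of my candidate. New constructs can wait.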